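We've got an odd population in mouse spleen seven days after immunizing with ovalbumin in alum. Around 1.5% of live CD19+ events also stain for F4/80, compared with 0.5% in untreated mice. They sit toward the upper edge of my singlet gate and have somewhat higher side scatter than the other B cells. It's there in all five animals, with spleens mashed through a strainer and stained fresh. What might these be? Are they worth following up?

They're most likely B cells stuck to macrophages or macrophage fragments, given their side scatter and position in the singlet gate. Immunization could increase those conjugates reproducibly, so seeing them in all five mice doesn't establish a new population. I'd give them one experiment, considering these explanations in order:

1. Conjugates should decline with tighter gating on both forward and side scatter pulse width, which you can try on existing files if you recorded it. Next time, use 2 to 5 mM EDTA and filter just before acquisition.

2. Eosinophils expand after alum, express F4/80 and can enter a CD19 gate through background staining or attachment to B cells. Their side scatter is usually much higher, and Siglec-F will identify them.

3. Activated B cells are larger and can show more background. Use Fc block and an F4/80 FMO from immunized mice.

The most direct test is imaging cytometry, or sorting the events onto a slide. Look for two attached cells, a patch of F4/80 on a B cell, or a single cell evenly stained for both. Alternatively, mash CD45.1 and CD45.2 spleens together, since events carrying both markers must have formed during preparation.

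I'd follow up only if they're single cells with uniform F4/80, surface immunoglobulin and, after sorting, Adgre1 expression. Otherwise, put F4/80 in your dump channel and move on.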